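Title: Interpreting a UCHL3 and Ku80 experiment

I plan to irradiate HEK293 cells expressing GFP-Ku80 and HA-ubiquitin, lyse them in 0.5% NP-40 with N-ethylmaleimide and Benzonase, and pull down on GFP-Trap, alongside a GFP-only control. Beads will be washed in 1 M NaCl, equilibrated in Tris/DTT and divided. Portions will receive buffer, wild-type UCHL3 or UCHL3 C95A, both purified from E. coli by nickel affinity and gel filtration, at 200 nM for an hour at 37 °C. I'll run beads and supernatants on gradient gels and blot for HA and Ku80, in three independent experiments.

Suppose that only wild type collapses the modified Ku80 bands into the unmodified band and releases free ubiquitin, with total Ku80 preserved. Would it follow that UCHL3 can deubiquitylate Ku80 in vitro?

The claim at stake is a narrow one, namely that purified UCHL3 can remove ubiquitin from Ku80 under these conditions. One possible difficulty is that the HA signal belongs to associated proteins, since Ku70 can remain bound even in high salt. That would undermine an HA blot alone, but here the bands detected by the Ku80 antibody collapse into the unmodified species. Removing ubiquitin from a partner would not change Ku80's migration on a denaturing gel.

Modified bands could also vanish through degradation or release from the beads. Preserved total Ku80, analysis of both fractions and the appearance of free ubiquitin argue against both explanations. A cellular deubiquitylase carried through the washes would be present in every portion, because all come from the same beads. A bacterial contaminant should likewise accompany the identically purified C95A protein, leaving the catalytic cysteine as the only convincing difference between those reactions. Residual N-ethylmaleimide is washed out and quenched by DTT, and would in any case suppress activity.

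Some ubiquitin could sit on the GFP tag. However, the GFP-only control gives a reasonable indication of tag modification, and collapse of the modified population would mislead only if essentially all of it were attached to GFP, which is unlikely for a protein ubiquitylated after DNA damage. UCHL3 generally prefers small or flexible attachments to ubiquitin, and an hour at 200 nM may be generous exposure. Those points limit claims about efficiency, selectivity and action in cells, none of which is being made.

The stated outcome would support the conclusion that UCHL3 can deubiquitylate Ku80 in vitro, with high confidence. The risk of an artefact producing the whole pattern, only with active enzyme, is low, and the experiment should go ahead as planned.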